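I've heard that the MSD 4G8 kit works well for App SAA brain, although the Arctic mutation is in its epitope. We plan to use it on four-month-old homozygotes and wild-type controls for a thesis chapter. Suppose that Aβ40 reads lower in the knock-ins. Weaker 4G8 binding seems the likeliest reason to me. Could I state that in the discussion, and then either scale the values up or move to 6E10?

No, you can offer weaker binding only as a possibility, and it doesn't justify either change. Young homozygotes do give lower Aβ40 readings than wild-type mice on this kit, along with higher Aβ42/Aβ40. But they also carry the Austrian mutation, which might really reduce Aβ40. Neither account has been proved, and scaling up your values could erase a biological difference.

Moving to 6E10 would leave you with the less sensitive kit for four-month-old homozygous brain. The 4G8 kit outperforms it there despite the altered epitope, though you shouldn't attach a figure or an explanation to that. You also need 4G8 to see the controls' mouse Aβ.

Proceed as follows.

1. Make a homogenate in Tris-buffered saline with protease inhibitors. After one hour at 100,000 g and 4°C, take off the supernatant and assay it without dilution.
2. Homogenize the pellet in 5 M guanidine, 50 mM Tris, pH 8.0, and extract for three hours at room temperature. Clear it for 20 minutes at 20,800 g and 4°C, then dilute it twentyfold in Diluent 35.
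3. Supplement separate portions of pooled extract with equal amounts of synthetic Arctic or mouse Aβ40 and Aβ42. For each peptide, divide the rise in measured concentration by the concentration you added.
4. If the Arctic and mouse forms recover alike, compare concentrations directly. If they don't, the first thing to try is a standard curve of matching peptides for each genotype. Unequal recovery would show a measurement bias without identifying its mechanism.
5. Present Aβ42/Aβ40 with the concentrations. If both peptides are under-read by the same factor, the ratio is still right.

Should the readings fall as you expect, write: "Aβ40 readings were lower in homozygotes, which may reflect reduced detection of knock-in Aβ, a decrease caused by the Austrian mutation, or both." Put your recovery data beside that sentence and stay with the 4G8 kit.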